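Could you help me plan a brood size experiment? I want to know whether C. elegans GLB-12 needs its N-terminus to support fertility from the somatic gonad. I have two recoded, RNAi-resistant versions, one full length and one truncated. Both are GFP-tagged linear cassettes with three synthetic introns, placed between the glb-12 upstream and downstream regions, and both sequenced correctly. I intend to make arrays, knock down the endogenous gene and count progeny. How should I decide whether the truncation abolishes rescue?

The usual approach is to pick marker-positive lines and compare broods, but your cassettes could both fail to rescue simply through lack of expression. The glb-12 flanks drive somatic gonad expression only when the native introns are present, and synthetic introns do not substitute.

You can supply them without recloning. From genomic DNA, amplify and purify three short products covering intron 1, introns 2 and 3 together, and intron 4. Inject each cassette at 25 ng/µL with each fragment at 2–6 ng/µL and myo-2p::mCherry at 2.5 ng/µL. Use identical fragment concentrations for both versions.

The effect of the fragments has not been quantified, so check expression before counting progeny. Image at least ten animals from several lines per cassette, alongside a full genomic reporter and lines lacking fragments, and score GFP in the somatic gonad itself.

Then compare broods under RNAi, including non-transgenic siblings. You can attribute failed rescue to the truncation only if the full-length version rescues and both proteins show comparable expression in that tissue.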